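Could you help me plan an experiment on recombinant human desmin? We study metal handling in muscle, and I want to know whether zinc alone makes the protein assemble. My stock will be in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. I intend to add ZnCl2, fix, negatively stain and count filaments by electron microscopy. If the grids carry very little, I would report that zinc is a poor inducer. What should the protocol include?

Base the experiment on light microscopy and pelleting. Recombinant Syrian hamster vimentin in low-salt buffer leaves only scarce, irregular material on grids after zinc treatment, yet it associates reversibly in solution and forms long, thick fibres on glass. Desmin lies outside that established case, so assume neither fibres nor failure from a sparse grid.

1. Put 5 µL of 10 µM desmin in your buffer on a glass slide. Add 5 µL of 5 mM ZnCl2, mix with the tip and apply a coverslip.
2. Make a matching slide with buffer and zinc but no protein.
3. Leave both for 15 minutes at room temperature, then image by differential interference contrast. Do not wash or blot, because the essential thing is to see the whole sample where it assembled.
4. If fibres appear, confirm that they contain protein. Label 17 µM desmin with a tenfold molar excess of FITC for 15 minutes, desalt and mix 1:4 with unlabelled protein. Assemble as before and image by fluorescence.
5. To locate zinc, add 1 mM Zinquin acid before the coverslip, exciting at 351/364 nm and collecting at 450–520 nm. The dye reports both free and bound zinc. On a parallel slide, add 2 mM TPEN to formed fibres before the dye. With vimentin, this chelator disorganizes the fibres and lowers the signal.
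6. In a tube, incubate desmin with 500 µM ZnCl2 for 1 hour, alongside a zinc-free sample. Spin at 100,000 g for 30 minutes at 4 °C and compare pellets and supernatants. Aggregates sediment as well as filaments, so this measures association rather than shape.

Expect the protein-free slide to be clear. Fibres there are precipitate or debris, which you should eliminate before scoring. With a clear blank, report fibre formation from the unwashed desmin slide and zinc-induced association from the shift into the pellet.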